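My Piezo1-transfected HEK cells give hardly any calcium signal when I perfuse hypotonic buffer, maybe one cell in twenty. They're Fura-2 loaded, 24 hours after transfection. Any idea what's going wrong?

Most likely swelling is just a weak stimulus for Piezo1, since HEK cells have enough spare membrane to expand with little rise in tension. The quickest test is 5 to 10 µM Yoda1 in isotonic buffer, followed by ionomycin, with empty-vector cells alongside because HEK cells have some native Piezo1.

- If Yoda1 gives a strong response, the channel works and the stimulus is the problem. Go to about 150 mOsm with fast exchange, keeping calcium at 2 mM. Some cells buffer even that much dilution, though this varies, so if yours stay quiet, test lower osmolarities against empty-vector cells and watch for dye loss. Adding 0.5 to 1 µM Yoda1 can sensitise the channel, but run that dose alone too.
- If only ionomycin works well, suspect expression. The plasmid is large and prone to rearrangement, so sequence it, wait 48 hours, and analyse only cells with a fluorescent marker. A red one avoids GFP interfering with Fura-2.
- If ionomycin is weak too, check that the buffer contains calcium and reload with 2 to 5 µM Fura-2 AM plus 0.02% Pluronic for 30 to 45 minutes at room temperature, then allow 20 minutes for de-esterification.

Look at resting ratios as well, because the highest expressers can be calcium loaded before you start, in which case use less DNA. If you need a reliable mechanical response, poking with a blunt glass probe or pressure-clamp patching works much better than swelling.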